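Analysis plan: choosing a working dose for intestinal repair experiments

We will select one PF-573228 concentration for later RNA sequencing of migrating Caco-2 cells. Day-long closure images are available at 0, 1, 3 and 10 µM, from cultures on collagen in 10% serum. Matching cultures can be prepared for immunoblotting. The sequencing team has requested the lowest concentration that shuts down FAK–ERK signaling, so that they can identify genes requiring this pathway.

Dose selection will rest on FAK-pY397. Requiring ERK suppression could eliminate every effective dose, because Caco-2 cells can respond to this inhibitor with increased phospho-ERK even as FAK phosphorylation and movement decline. The increase can appear by one hour and approach double the control level after a day.

1. Each concentration will be harvested at 1 and 24 hours alongside time-matched vehicle.
2. Phosphorylated and total FAK and ERK will be measured in every lysate.
3. Fold change will equal the treated phospho/total ratio divided by the vehicle phospho/total ratio. All tests will be two-sided.
4. Pilot variability will determine replication, with particular allowance for noisy late ERK readings.

These blots will establish the direction in our cultures, since FAK inhibitors lower phospho-ERK or leave it unchanged in some other systems.

If phospho-ERK rises, samples will be labeled as FAK-inhibited with elevated phospho-ERK, and downregulated genes will not be described as requiring ERK. We will examine the dose series and repeat with FAK knockdown before calling the rise on-target. Loss of feedback remains an untested explanation.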